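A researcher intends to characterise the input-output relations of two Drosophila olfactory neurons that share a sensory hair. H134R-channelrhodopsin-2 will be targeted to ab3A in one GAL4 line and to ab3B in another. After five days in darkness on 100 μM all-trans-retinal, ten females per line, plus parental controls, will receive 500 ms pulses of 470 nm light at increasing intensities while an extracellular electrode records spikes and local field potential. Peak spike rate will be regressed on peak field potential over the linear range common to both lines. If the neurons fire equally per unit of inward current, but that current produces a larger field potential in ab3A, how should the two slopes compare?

I'll write the spike rate as k times the inward current, and the field potential as R times that current. The slope of rate against field potential magnitude is then k/R, with k shared and R larger for ab3A.

What if the two GAL4 lines express different amounts of channelrhodopsin? A twofold or threefold difference is plausible, and it would change how much current a given light intensity produces. But both axes follow that current, so expression moves points along each line without changing its slope. It would matter if one line responded too weakly to give a usable common range, which would be obvious in the recordings.

Next I check whether anything saturates or lags. H134R opens within milliseconds and partly desensitises over tens of milliseconds, so both peaks should fall early in the 500 ms pulse. Firing levels off at roughly a couple of hundred spikes per second, and photocurrent also saturates, but fitting only the shared linear range avoids those ceilings.

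Could the neighbour contaminate the signal? The neurons inhibit each other electrically, but only one is driven by light. The other fires at roughly a few to fifteen spikes per second, is distinguishable by spike size, and should contribute little beside an evoked response of many millivolts.

I therefore expect ab3A to have the shallower slope and ab3B the steeper one. If the same current gives twice the field potential in ab3A, its slope will be about half that of ab3B, despite identical firing per unit current.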